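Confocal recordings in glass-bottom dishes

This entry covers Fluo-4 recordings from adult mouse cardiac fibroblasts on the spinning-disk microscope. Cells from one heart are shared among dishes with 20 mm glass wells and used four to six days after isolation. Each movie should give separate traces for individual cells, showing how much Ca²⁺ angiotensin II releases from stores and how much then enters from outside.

Grow the cells as one small patch at more than about 300 cells/mm². Covering the whole well with 10,000 cells gives only about 30 cells/mm². Such cells are easy to outline, but by recording day they become myofibroblast-like, with weaker release and sometimes no measurable entry.

1. Pre-plate the heart's non-myocyte fraction in a 25 cm² flask with 10% serum. Change the medium at two hours to remove unattached material.
2. After 24 hours, trypsinize for about three minutes, wash, count, and resuspend at 1,000 cells/µL, so that a tiny volume holds enough cells.
3. Set 10 µL in the middle of the dry glass, keeping it within about 6 mm across. This step matters most because density is attached cell number divided by wetted area, πd²/4 for diameter d. A 5 mm drop gives about 500 cells/mm².
4. Leave the dish in a humidified incubator for 1–2 hours without letting it dry, then gently add 1–2 mL of medium. Flooding earlier scatters the cells.
5. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording, to reduce stimulation by serum.
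6. Count nuclei per area and stain a spare dish for α-smooth muscle actin (α-SMA). The patch should be largely negative. Counting alone is insufficient, since TGF-β raises α-SMA and weakens responses even in dense cultures.
7. Record away from the sparse rim, placing small regions inside touching cells to keep their signals separate.
8. Test controls with 100 nM angiotensin II in Ca²⁺-free solution, then restore 2 mM Ca²⁺. Expect a brief peak followed by a smaller, sustained rise.
9. Match density and culture age across groups, because unequal growth can imitate a channel defect.

The density target is approximate and rests on limited evidence in medium 199. If entry is missing, check density and α-SMA first, then try a range of densities.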